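When does a band's position tell you its name? Take amyloid precursor protein in brain extracts. Secretion trims off only a small piece, and attached sugars also shift migration, so secreted and full-length forms run nearly together. An antibody recognising both makes secretion look greater than it is. Position identifies a molecule only when no other candidate can get there.

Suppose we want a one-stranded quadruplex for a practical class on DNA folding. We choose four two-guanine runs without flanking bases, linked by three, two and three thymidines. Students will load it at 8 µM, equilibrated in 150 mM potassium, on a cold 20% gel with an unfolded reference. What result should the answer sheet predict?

The exercise reads structure from distance alone, and distance reflects several properties that can cancel. For the protein, sugars blur a difference in length. Here, the path of the loops blurs a difference in strand number. Students expecting folding to speed DNA up would call a lagging band a dimer. Which folds lag has to be learned by experiment, and the few assignments available suggest that our loops give a slow, anticlockwise chair.

So predict a band probably just behind the unfolded strand, and explain that topology alone can place a two-tetrad monomer there, with the multimers. Verify the count before the class. Look for eight imino peaks, several above 12.0 ppm, that vanish immediately in D2O. At 400 µM, multimer peaks may accompany them, but should recede when either DNA or potassium is diluted tenfold. Finally, check that slow heating and cooling curves coincide at the students' 8 µM.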